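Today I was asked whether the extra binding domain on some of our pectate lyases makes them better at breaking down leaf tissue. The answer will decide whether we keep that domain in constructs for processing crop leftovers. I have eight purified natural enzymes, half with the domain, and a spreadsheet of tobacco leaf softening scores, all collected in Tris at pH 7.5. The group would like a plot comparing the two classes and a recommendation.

The plot would be easy, but it assumes that those scores measure macerating ability. They also measure how well each protein copes with pH 7.5. Related lyases can have optima several units apart. If the enzymes lacking the domain happen to prefer acid, I could credit the domain for a difference our buffer created. A real benefit could just as easily be hidden. I need sound scores before I compare classes.

1. I'll profile all eight from pH 3.8 to 10 in 50 mM acetate, MES, Tris and glycine, overlapping the ranges to spot buffer effects. Each reaction gets 10 µL of desalted enzyme and 190 µL of buffer containing 0.2% polygalacturonate and 0.1 mM calcium chloride.
2. I'll read 235 nm against matching blanks. Dividing the slope per minute by 4.6 and by the path length in centimeters gives micromoles of product per milliliter per minute.
3. The crucial change is to dialyze each enzyme at its own optimum, or as close as stability allows. I'll avoid phosphate, which precipitates calcium, then spin and remeasure concentration and activity.
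4. I'll infiltrate at 0.3 mg/mL with calcium equalized, diluting if the responses saturate. Beside each enzyme go its final dialysate and an inactive version, preferably a catalytic mutant. If a dialysate injures the leaf, I'll weaken it or moderate its pH.
5. I'll record softening and dry necrosis separately against those controls, at five hours and daily to day seven. Apparent failures get another activity assay.

The leaf evidence behind this concern is sparse and does not cleanly separate pH from buffer composition. Repeating the pH 7.5 treatment alongside will tell me whether our order actually moves.

Only then will I draw the plot, labeling every point with its pH. Any remaining advantage would justify testing a domain deletion. If our process ends up at a fixed pH, the finalists must also be compared there on actual crop leftovers.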